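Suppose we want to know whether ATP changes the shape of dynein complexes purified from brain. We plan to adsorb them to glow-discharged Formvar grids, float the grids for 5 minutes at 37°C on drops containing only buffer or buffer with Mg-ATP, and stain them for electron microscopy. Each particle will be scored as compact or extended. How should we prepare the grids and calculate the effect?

Treat the two sets of grids identically except for the ATP, and compare their shape counts directly. This follows from how an object comes to be in the image.

Anything on the film arrived either during adsorption or from a later drop. When that drop holds tubulin polymerizing at 37°C, microtubules attach to hydrophilized Formvar whether or not a sample is there. Some land against particles, so observed contacts are a mixture of real binding and background. Such an experiment calls for serum and albumin on ice, more serum at 37°C, and identically blocked latex beads to estimate the background that remains.

Here the drops hold only buffer and nucleotide. With no microtubules added, that background term is zero, and the measurement reduces to counting shapes.

1. Adsorb the same dynein preparation to every grid for the same time, dilute enough that the particles lie apart.
2. Rinse in buffer, and float replicate grids on each solution for 5 minutes at 37°C in a humid chamber.
3. Rinse, negatively stain and dry all the grids alike.
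4. Photograph randomly chosen fields at one magnification, and hide the treatment labels.
5. Classify the particles using definitions fixed beforehand.

If a grid has C compact and E extended particles, its compact fraction is f = C / (C + E). The buffer grids experience the same surface, warmth and stain as the treated ones, so the effect of treatment is the mean f with ATP minus the mean f without it. Repeat with independent preparations to learn how much that difference varies.

A serum block would only scatter unrelated proteins among the particles being classified, and beads would have no contacts to report. Use ordinary unblocked grids, and report the difference in compact fraction.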